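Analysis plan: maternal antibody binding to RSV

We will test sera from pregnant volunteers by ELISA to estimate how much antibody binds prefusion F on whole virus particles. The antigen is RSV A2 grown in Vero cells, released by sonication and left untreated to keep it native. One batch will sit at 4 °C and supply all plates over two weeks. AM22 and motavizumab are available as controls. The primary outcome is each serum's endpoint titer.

Prefusion F refolds irreversibly on untreated virions, so it can be scarce after sonication and nearly gone after three refrigerated days. We will therefore replace this batch. Starting around 60 hours after infection, we will choose the harvest with the highest ratio of AM22-derived (prefusion) to motavizumab-derived (total) F, calibrated against stabilized prefusion protein. After scraping and clarifying cold without sonication, we will immediately fix at room temperature for 12–24 hours, testing formaldehyde concentrations around 0.05%. Too little permits decay, and too much destroys binding. Titers will count only if stored antigen retains both its ratio and total F.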